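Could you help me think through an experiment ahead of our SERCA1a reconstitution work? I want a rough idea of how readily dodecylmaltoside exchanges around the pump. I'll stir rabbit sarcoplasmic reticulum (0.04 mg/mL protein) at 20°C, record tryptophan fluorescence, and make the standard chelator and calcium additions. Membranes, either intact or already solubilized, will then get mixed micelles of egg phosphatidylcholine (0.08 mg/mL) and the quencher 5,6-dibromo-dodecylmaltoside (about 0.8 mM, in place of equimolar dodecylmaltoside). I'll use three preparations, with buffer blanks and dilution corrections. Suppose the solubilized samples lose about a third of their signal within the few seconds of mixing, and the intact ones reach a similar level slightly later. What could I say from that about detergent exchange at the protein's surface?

Bromine quenches tryptophan only at very short range, so a loss of fluorescence reports brominated chains reaching the protein. Most SERCA1a tryptophans lie in or near the membrane region, well placed to sense this. In a solubilized sample that surface is already coated with detergent and residual lipid, so substantial quenching requires replacement of molecules already there.

The main question is whether the brominated detergent fairly represents ordinary dodecylmaltoside. Two bromines add bulk and may modestly shift the critical micelle concentration, but the headgroup and chain length are unchanged, and 0.8 mM is several times the expected value of roughly 0.2 mM. Such monomers typically leave micelles in well under a second, so the label would have to alter the kinetics by orders of magnitude to change the conclusion. Label-induced unfolding within seconds is also unlikely for a calcium-bound pump in a mild maltoside.

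Solubilization or a conformational change could itself alter fluorescence. However, the calcium-dependent change is only several percent, and the already solubilized samples have no membrane left to dissolve. Neither plausibly explains losing a third of the corrected signal.

The record would therefore support rapid detergent exchange at the pump's hydrophobic surface, essentially complete within the few seconds of mixing. This is an upper limit on the exchange time, and obtaining a rate would require stopped-flow measurements. The slight lag with intact membranes fits the extra steps of insertion and solubilization, ending in a similar environment. The one-third loss is not the fraction of detergent exchanged, and a few tightly held molecules could go unseen.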